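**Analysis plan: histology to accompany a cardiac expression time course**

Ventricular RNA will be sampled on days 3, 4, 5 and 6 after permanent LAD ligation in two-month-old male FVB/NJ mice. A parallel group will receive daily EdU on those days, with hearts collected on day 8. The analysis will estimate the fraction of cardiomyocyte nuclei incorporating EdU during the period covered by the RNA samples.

The quantity of interest is tied to days 3–6, which makes first-week labeling correct. Such labeling misleads when it is taken to represent the peak or the entire response, since this model peaks around days 12–15 at roughly ten or more times the early level. Here, the measurement must match the RNA sampling period. EdU reports synthesis shortly after each injection, so a later course would describe the wrong days.

Each animal will receive 200 µg intraperitoneally per dose. Cardiomyocyte nuclei will be identified on coded slides by Tnnt2 intronic RNAscope. For every heart, we will report positive nuclei, total nuclei and their ratio, separately for the border and infarct zones.

Very low counts, including some zeros, are expected. These will be retained when interstitial nuclei are labeled, whereas hearts with no labeling in any cell type will be investigated for failed delivery or staining.

Conclusions will refer to DNA synthesis on days 3–6. The study will proceed with the scheduled injections and day 8 collection.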